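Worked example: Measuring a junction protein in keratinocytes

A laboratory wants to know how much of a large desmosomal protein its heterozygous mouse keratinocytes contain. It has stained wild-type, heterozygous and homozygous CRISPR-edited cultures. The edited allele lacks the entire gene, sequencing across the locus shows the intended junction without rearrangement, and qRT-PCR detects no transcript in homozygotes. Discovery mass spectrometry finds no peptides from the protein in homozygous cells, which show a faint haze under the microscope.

The important detail is that the whole gene has been removed, with both the locus and the loss of RNA verified. The homozygous cells are therefore a suitable blank, and their haze can be subtracted as background.

Faint staining calls for more caution when an edit merely destroys the start codon or shifts the frame just after it. The message may then survive and produce up to roughly a tenth of the usual protein, probably from a downstream in-frame ATG. This estimate derives from one protein and is not a general limit. Neither intervening out-of-frame ATGs nor a lack of identified peptides excludes such expression, so those mutants must be compared with an independent null that has no transcript. The keratinocytes here already are such a null. They have no coding sequence left to translate, and no additional line is needed.

The measurement proceeds in the ordinary way.

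1. Grow, fix and stain all three genotypes together, using the same antibody dilutions, so that handling does not create differences between them.
2. Choose imaging settings that leave the brightest wild-type junctions unsaturated, and keep those settings for every sample.
3. Select regions by the same rule in each genotype, preferably with a separate junction marker, so that dim cells are not overlooked.
4. Find the mean intensities of wild-type (W), heterozygous (H) and homozygous (N) cultures.
5. Calculate the heterozygote's relative protein level as (H − N)/(W − N). Subtracting N accounts for autofluorescence, detector offset and nonspecific antibody binding together.
6. Repeat with independent cultures, calculate the ratio within each staining batch, and report the mean and its spread.

The laboratory can describe the homozygous line as a knockout, citing the deletion and absent transcript, and report the heterozygote as a fraction of wild type.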